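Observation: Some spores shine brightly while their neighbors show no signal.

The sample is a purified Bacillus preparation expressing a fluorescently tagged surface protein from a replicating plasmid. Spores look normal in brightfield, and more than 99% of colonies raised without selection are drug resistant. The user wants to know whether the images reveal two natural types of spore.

Likely cause: Plasmid-borne fusions often leave spores unlabeled even when the marker is retained. Resistance cannot predict fluorescence, and the mechanism remains unknown.

Action: Before claiming natural heterogeneity, integrate one copy at a neutral locus, keeping the native expression signals. For both strains, choose a few hundred spores in brightfield and determine the fraction brighter than untagged controls. Repeat with independent preparations. Expect integration to reduce brightness but label upward of 90%, although evidence is limited to one species' exosporium proteins. If the dark class largely disappears, attribute it to the plasmid system.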